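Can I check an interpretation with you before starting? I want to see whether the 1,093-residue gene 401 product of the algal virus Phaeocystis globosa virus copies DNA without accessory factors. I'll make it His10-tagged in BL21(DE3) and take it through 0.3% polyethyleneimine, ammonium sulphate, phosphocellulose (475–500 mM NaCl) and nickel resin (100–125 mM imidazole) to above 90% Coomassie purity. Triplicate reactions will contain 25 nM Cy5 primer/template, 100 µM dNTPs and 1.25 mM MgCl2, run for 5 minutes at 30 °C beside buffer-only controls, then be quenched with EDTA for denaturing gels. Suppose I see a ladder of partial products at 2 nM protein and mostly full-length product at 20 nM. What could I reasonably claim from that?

My first thought is that a buffer-only control cannot distinguish your protein from a co-purifying E. coli polymerase. How much would be needed? Assuming a roughly 30-base extension, finishing most of 25 nM primer in five minutes takes about 2 nM nucleotide per second. Pol I would have to make up roughly 1% of the 20 nM preparation and work near full speed despite repeatedly changing templates. Coomassie purity alone cannot exclude that, but Pol I is scarce and untagged, and such carryover through high-salt phosphocellulose elution and nickel chromatography is unlikely. An identically purified catalytic-site mutant would settle it formally.

Next I consider what this assay assumes. It was established with soluble polymerases that accept a bare DNA primer and use magnesium. An algal virus enzyme might prefer cooler conditions or other salts, but a mismatch would reduce activity rather than create it. The dNTPs also leave roughly 0.8 mM or more magnesium free, which is adequate. A short, accessible template does ask much less than a genome, and the enzyme can rebind, so full-length product need not reflect a single binding event.

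I would claim that the gene 401 product is an active DNA polymerase that extends a primed template in vitro without added accessory factors. Partial products at 2 nM and mostly complete extension at 20 nM are the expected concentration dependence. They do not establish its processivity or whether it needs partners to replicate the viral genome.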